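Clustering neural responses is meant to reveal how many variables a brain region encodes. The best-scoring answer tends to be too small, probably in part because clusters for correlated variables merge. The general logic is that one reported unit may contain several real ones that the method could not distinguish.

**Exercise**

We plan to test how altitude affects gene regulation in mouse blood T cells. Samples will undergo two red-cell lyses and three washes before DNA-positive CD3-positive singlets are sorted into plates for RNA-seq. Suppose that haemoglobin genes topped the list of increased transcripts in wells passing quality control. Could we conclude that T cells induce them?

**Solution**

A well, like a cluster, may combine separate sources, although here the merging would be physical. A DNA gate cannot exclude an accompanying red cell, which lacks a nucleus. Altitude also raises the number of young, RNA-rich red cells, so increased carryover could masquerade as induction.

The conclusion is therefore unsupported. Globin can appear in about 40% of wells prepared this way, sometimes abundantly, in tiers suggestive of co-sorting. Score wells by their average log-normalised Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Define tiers between the peaks, treating them as categories and not as red-cell counts. Keep well-sequenced T cells, compare tier frequencies between conditions, and test the remaining genes with tier as a covariate.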